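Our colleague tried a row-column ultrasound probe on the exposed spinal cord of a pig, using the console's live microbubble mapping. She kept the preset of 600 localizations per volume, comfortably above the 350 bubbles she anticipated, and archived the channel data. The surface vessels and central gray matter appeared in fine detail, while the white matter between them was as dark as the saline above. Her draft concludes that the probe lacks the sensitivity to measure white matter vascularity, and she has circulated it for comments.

The conclusion about sensitivity is premature. A preset that retains the strongest 600 peaks counts sidelobes, clutter and noise along with bubbles. These may fill the quota before any weak white matter echo qualifies, however reasonable the estimate of 350 was.

She should check whether volumes hit the quota and, if so, replay the archive with only that setting switched off. Continuous white matter vessels that exceed the background in the saline would place the fault in processing. This explanation is untested for her probe, and the replay will settle it without another animal.

Switching off the quota also lets false detections through, so vascularity needs a further reconstruction. She should register the volumes, remove tissue by singular value decomposition, and subtract the standard deviation of saline intensity everywhere, provided that region represents the noise. She should then localize opposite flow directions separately, without a binding quota, and discard short tracks. The saline should end up nearly clear. Only if white matter remains dark should she turn to filter losses, coverage, sensitivity or perfusion.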